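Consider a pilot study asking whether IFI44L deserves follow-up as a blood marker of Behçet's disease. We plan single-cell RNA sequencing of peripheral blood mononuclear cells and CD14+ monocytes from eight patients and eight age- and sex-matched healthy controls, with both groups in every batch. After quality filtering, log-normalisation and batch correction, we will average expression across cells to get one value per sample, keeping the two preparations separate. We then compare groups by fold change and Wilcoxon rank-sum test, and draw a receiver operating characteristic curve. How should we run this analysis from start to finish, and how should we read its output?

Let's imagine that IFI44L looked promising here and then failed in a larger cohort. Working backwards, we have balanced batches, matched age and sex, and counted people as our replicates, so what could have slipped through?

One possibility is a patient with a recent viral infection, since interferon induces IFI44L strongly. That person could dominate a fold change of means. However, one patient contributes only 8 of our 64 patient–control pairs, and so can move the area under the curve by at most 0.125. That could tip a borderline result, but it cannot create or reverse strong separation, and we would see it on a dot plot.

We might also be seeing more monocytes in patients' mononuclear cells, with no change per cell. That could produce a modest difference, but our separate CD14+ preparation largely settles it.

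So we can run the plan as designed. We remove poor cells and doublets using the same criteria in both groups, log-normalise, and use batch correction to align and annotate cells. We average normalised IFI44L expression per donor and preparation, including zeros, and plot all sixteen values. We then calculate fold change on the unlogged scale, run an exact two-sided Wilcoxon test, and report the area under the curve with its confidence interval, checking the effect of omitting each donor. With eight per group, an area of about 0.80 corresponds to p just under 0.05. Those two figures come from the same ranks, so we count them as one piece of evidence. A sizeable shift shared by most patients, especially in both preparations, justifies follow-up, while heavy overlap lowers the priority without excluding a modest effect. Diagnostic cut-offs, treatment effects and specificity against other inflammatory diseases are questions for the next cohort.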